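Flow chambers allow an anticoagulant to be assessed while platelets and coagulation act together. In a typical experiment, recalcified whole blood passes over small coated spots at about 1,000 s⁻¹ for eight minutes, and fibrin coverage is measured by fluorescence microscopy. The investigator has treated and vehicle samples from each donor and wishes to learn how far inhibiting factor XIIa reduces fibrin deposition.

The primary test surface should be collagen bearing immobilised tissue factor (TF). Cascade diagrams suggest omitting TF because it bypasses factor XIIa, but collagen alone produces little fibrin to inhibit in so short a run. With TF, fibrin is more plentiful and can remain partly dependent on factor XIIa. The absolute reduction can thus be larger, and it need not reflect off-target activity.

Prepare two collagen I spots at 50 µg/mL and overlay the downstream one with roughly 500 pM TF. Adjust this concentration so that vehicle fibrin accumulates chiefly from four to eight minutes. For each donor, subtract inhibited from vehicle coverage on each spot, then subtract the collagen difference from the collagen/TF difference. Report baselines, since percentages calculated near background are unreliable.

The evidence is modest and results differ among laboratories, so validate the surface locally. Corn trypsin inhibitor (40 µg/mL at collection) should lower fibrin on it; otherwise, adjust TF before assessing the drug. Do not assume the same behaviour with venous shear, soluble TF, higher TF densities or static plasma.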